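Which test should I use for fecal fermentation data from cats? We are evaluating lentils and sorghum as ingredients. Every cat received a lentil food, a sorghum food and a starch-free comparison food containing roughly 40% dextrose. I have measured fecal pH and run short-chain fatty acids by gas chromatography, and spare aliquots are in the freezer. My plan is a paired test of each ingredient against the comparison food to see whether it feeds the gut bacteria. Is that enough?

Look at the litter box records before choosing a test. In dogs, dextrose near that level can produce diarrhea, probably because unabsorbed sugar draws in water. Feces can then have higher pH and far lower fatty acids. If your cats reacted similarly, both ingredients would win your paired tests merely by being tolerated. The canine evidence is inconsistent and may not transfer, so verify it in your animals.

For each food, summarize stool consistency, amount eaten and weight change, and dry some spare aliquots to get dry matter. Do not rely on collected stool mass, since litter soaks up the liquid portion.

Report acids as wet concentration divided by dry matter fraction, remembering that this removes only the dilution. A gut with diarrhea is still a poor baseline.

Add the lentil versus sorghum contrast too. If the dextrose food loosened stools, name that as the likely reason it stands apart, and base your ingredient conclusions on those two foods, provided both were tolerated. Showing a benefit over digestible starch would need a new, piloted control.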